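Read hastily, a PET scan showing radioactive bones suggests that injected, metal-labelled cells have settled there. Much of that signal can be metal released by dying cells and carried in the blood.

A protein gel can misdirect in a similar way. A probe bound to one subunit through an exchangeable disulfide can hop to its partner, which then looks like the target. In each case, the label's final address is mistaken for its origin.

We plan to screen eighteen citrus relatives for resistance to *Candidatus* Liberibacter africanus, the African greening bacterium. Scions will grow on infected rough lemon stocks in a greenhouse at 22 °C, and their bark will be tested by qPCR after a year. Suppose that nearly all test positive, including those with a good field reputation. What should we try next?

The sampled tissue lies downstream of a reservoir, and a mobile marker makes its source seem more widespread than it is.

- The original holder is the injected cell, the target subunit or the rootstock.
- The traveller is the metal, the probe or, possibly, bacteria and their DNA.
- The wrongly implicated site is the bone, the partner subunit or the scion.

We might thus abandon a collection that contains resistance. Imagers can clear loose metal and chemists can block exchange, but blocking a graft would end the challenge.

Change the readout before changing the plants. With the related Asian bacterium, scion stems can be strongly positive while leaves stay negative and budwood transmits nothing, so stem Ct alone cannot justify a discard. To check whether that holds here, test leaves repeatedly and graft apical budwood onto healthy sweet orange, testing recipients at 12 and 24 months. Then cut back to 5 cm above the union and test regrowth, starting at 30 days. Retain genotypes that stay negative in these tests while susceptible controls become positive.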